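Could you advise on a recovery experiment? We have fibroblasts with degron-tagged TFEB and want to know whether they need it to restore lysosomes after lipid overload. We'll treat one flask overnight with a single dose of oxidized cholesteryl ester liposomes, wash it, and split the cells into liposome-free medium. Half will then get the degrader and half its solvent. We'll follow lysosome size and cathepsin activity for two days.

Your loading finishes while the cells are still one culture, so both halves inherit the same amount of lipid. Dose adjustment comes up when cells lack lysosomal regulators during treatment and may accumulate less. Experience with TFEB/TFE3 knockouts varies among labs, so you would check cargo content in that design. Here, TFEB is intact throughout delivery, and any later difference in clearance is part of recovery.

Take a baseline sample at the split, confirm TFEB loss by immunoblot, and sample both halves at identical times. Go ahead with your single dose.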